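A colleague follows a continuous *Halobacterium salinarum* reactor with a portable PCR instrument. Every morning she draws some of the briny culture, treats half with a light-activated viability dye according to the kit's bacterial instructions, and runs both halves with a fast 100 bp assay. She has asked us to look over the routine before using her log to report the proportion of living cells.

Make spheroplasts before adding the dye, propidium monoazide, and lengthen the target to about 580 bp. Her routine overstates survival because salt, and apparently the S-layer, hamper the dye, while short templates often escape modification.

She should transfer cells into 2 M NaCl, 25 mM KCl and 15% sucrose, then allow ten minutes in 5 mM EDTA. Healthy cells endure this and keep their signal. Dead cells should then lag by more than ten cycles, versus around six without EDTA or three with her present target. Live and heat-killed controls will show whether her instrument achieves this.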